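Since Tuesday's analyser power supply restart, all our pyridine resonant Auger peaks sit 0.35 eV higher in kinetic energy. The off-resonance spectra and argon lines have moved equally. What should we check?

Most likely the analyser's energy scale has acquired an offset, because the retarding supply came back with a different zero or the software reloaded a different calibration. Since argon moved equally, the pyridine is fine and the data should be recoverable.

First check which argon lines you compared. Auger kinetic energies are independent of photon energy, so if the LMM lines moved, the shift is in the analyser or the potential of the interaction region. If you only looked at photolines, take a quick LMM spectrum. Should that be unshifted, recalibrate the monochromator on the argon absorption resonance at 244.39 eV.

Next, compare file headers and settings from either side of Tuesday, particularly the energy offset or work function and the voltage tables. Restore anything that has reverted, then reinitialise the supply from the software.

If those match, check any gas cell bias and the ground connections, with the high voltage off before touching cables. An interaction region just 0.35 V more negative would give exactly your shift, so a small positive bias that failed to come back on would do it. Otherwise, suspect the supply itself and have its outputs checked against the setpoints. A changed contact potential is mainly worth considering if you also vented or baked, and it usually drifts with gas exposure.

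To narrow down a supply fault, record one argon line at pass energies of, say, 20, 50 and 100 eV, comparing with earlier spectra where possible. A constant shift indicates an offset, while one proportional to pass energy points to the hemisphere voltages and needs a supply recalibration.

If the shift is stable and the linewidths are unchanged, you can carry on without finding the cause. Subtract 0.35 eV from kinetic energies recorded since the restart, keeping the raw files untouched, and take an argon reference each shift and after every power cycle.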